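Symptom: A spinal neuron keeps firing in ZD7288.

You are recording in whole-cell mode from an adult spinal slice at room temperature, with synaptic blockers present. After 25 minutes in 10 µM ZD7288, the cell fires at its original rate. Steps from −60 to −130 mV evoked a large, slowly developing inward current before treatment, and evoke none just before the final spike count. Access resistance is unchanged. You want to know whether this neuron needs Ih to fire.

A firing rate tests dependence on a current only once that current is blocked in the recorded cell. Deep in thick, cool slices, ZD7288 may need 70–90 minutes to achieve this, so continued firing at 25 minutes is often inconclusive. Here, however, the slow inward current, which is Ih, had already vanished from this very neuron when you counted spikes. Further waiting is unnecessary. Divide the treated rate by the control rate as usual, and report that this cell does not require Ih for spontaneous firing under your recording conditions.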